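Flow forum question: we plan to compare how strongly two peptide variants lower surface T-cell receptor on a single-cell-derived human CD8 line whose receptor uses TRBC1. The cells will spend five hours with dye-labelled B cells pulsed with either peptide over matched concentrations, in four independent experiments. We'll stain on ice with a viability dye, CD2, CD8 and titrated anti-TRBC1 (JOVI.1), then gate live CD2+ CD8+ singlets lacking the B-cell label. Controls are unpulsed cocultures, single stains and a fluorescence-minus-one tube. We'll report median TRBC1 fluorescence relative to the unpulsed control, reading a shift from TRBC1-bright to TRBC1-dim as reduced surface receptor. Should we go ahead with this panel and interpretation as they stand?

We need a fall in JOVI.1 signal to mean fewer surface receptors, so let's see what else could dim a cell in five hours. In a mixed population, TRBC1-low cells could simply be TRBC2 users, but our line comes from one cell with a fixed rearrangement. Five hours is also less than a division cycle, so a rare receptor-negative variant cannot grow out. Internalization and degradation, meanwhile, can remove half or more of the surface receptor within a few hours of strong stimulation.

Could the epitope be hidden instead? Peptide-MHC binds the variable domains and typically dissociates in seconds to minutes, whereas JOVI.1 recognizes the constant domain. Once the cells separate, few receptors should remain occupied. An anti-CD3 antibody might bind close enough to interfere, but our panel has none, and staining on ice makes antibody-driven internalization negligible beside five hours of warm coculture.

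Next we ask whether the gate loses responders. CD8 can fall on activation, but it normally sits tens to hundreds of times above background, so even a halving leaves cells clearly positive, and CD2 stays bright. T cells can acquire some B-cell label, though a membrane fragment carries only a small fraction of a whole cell's signal. Excluding conjugates will remove some engaged cells, but pipetting and washing break up many pairs, and receptor recovery takes hours, so released cells still register their encounters. Losing a minority would move the median only modestly beside a bright-to-dim shift.

That leaves the measurement itself. Titrated antibody keeps the signal tracking receptor number, single stains handle spillover, and the fluorescence-minus-one tube shows us the floor. Unpulsed cocultures supply the baseline for each experiment, while matched concentrations across four experiments let us compare whole dose responses.

None of these effects looks large enough to pose a serious risk of mimicking receptor loss or reversing the peptides' ranking. We should go ahead with the panel and interpretation as they stand.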